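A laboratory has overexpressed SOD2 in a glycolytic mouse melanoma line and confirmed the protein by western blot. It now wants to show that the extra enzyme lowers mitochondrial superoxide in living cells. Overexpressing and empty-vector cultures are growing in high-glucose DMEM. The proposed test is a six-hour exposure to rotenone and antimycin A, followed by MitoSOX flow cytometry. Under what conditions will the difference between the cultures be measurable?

Begin with a simplified model. Superoxide forms at rate P and is cleared with rate constant k, giving a steady level of P/k. With equal dye loading and staining time, fluorescence is

F = B + aP/k,

where B is background and a is a constant. The rise caused by treatment is therefore

ΔF = a[(P/k)treated − (P/k)vehicle].

Extra SOD2 increases k and should shrink ΔF. That can only be seen if ΔF is substantial in the empty-vector cells.

It is tempting to assume that blocking respiration guarantees this. However, glycolytic cells with glucose can show almost no rise after hours of inhibition, even at high doses. A plausible but untested reason is that glucose supplies ATP and the NADPH used in antioxidant defense. Removing glucose without blocking respiration may also change little. The large ΔF comes from doing both, which leads to this procedure.

1. Grow both cultures normally, then rinse twice with warm PBS to clear residual glucose.
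2. Add glucose-free DMEM with normal glutamine and cystine. Use dialyzed serum so that glucose is not reintroduced.
3. Include either vehicle or 0.5 µM rotenone plus 100 µM antimycin A. That antimycin dose is high, so use 1–10 µM if it also works.
4. Incubate for 4–6 hours, choosing the earliest clear response. Cells with high SLC7A11 may die during starvation and need less time.
5. Apply 5 µM MitoSOX for 30 minutes in buffer lacking glucose, using less if staining spreads beyond mitochondria. Wash and acquire without delay.
6. Exclude dead cells with a compatible dye, and calculate ΔF from each culture's medians. The fraction suppressed is 1 − ΔF(SOD2)/ΔF(vector). Survival cannot substitute for this measure, because SOD2 can remove the signal without preventing starvation-induced death.

The evidence behind this argument is narrow, and results vary between groups. Before relying on it in mouse cells, measure ΔF in the empty-vector line both with and without glucose.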